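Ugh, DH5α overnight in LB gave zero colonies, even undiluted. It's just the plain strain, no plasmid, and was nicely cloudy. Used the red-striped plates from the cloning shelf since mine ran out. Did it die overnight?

Your culture is almost certainly alive, and my bet is that the red-striped plates contain an antibiotic. Stripes usually mark selective plates, and plain DH5α won't grow on ampicillin, kanamycin or the other usual cloning antibiotics. A cloudy overnight holds around a billion live cells per mL, so even if 99.9% had died, plating it undiluted should have given you a lawn.

Colour codes vary between labs, so the quickest check is to read the sleeve or ask whoever poured them. Then borrow or pour some plain LB agar and replate from the same culture, which will be fine for streaking after a few days in the fridge. If you need a count, use a fresh overnight, spread 100 µL each of the 10⁻⁵, 10⁻⁶ and 10⁻⁷ dilutions, and incubate at 37 °C. The middle one should give roughly 100 to 300 colonies.

If nobody knows the code, streak a loopful on one plain plate and one red-striped plate and incubate them together. Growth on only the plain one shows that the plates were the problem.

If the striped plates turn out to be plain LB, the next suspect is a spreader that was too hot or still wet with ethanol, although that rarely kills everything on every plate. Let it cool fully, or use sterile beads or a disposable one. Check that the incubator is actually warm too, and give the plates another night if it wasn't. Should nothing grow even on plain LB that you trust, restreak from the glycerol stock and start a new overnight from a single colony.

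If you're growing these to make competent cells, the blank plates are useful once you've confirmed the antibiotic, because they show that your strain is sensitive to it.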